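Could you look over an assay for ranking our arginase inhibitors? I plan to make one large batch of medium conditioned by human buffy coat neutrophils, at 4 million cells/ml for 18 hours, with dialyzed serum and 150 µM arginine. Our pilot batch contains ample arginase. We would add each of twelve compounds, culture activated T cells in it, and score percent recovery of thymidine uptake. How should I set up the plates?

Change the conditioning time first, because an 18-hour batch will probably leave you nothing to rescue. Neutrophils shed a small factor that stimulates T cells within minutes, and arginase takes roughly two to three days to remove enough arginine to override it. Your batch could raise uptake above control despite its enzyme content, making good compounds look inactive.

Pilot harvests at 30 minutes and 24, 48 and 72 hours, with and without 1 mM nor-NOHA from the outset. Measure the remaining arginine, and divide T cell counts by those of the same donor's activated cells in unconditioned medium. Choose a harvest that clearly suppresses, probably 72 hours at your density. The timing has little independent confirmation, so let your pilot decide.

Then condition a separate culture for each compound and dose, adding the compound together with the neutrophils. Adding it after harvest cannot restore arginine already destroyed. Include compound-only wells, and rank by the concentration giving half the nor-NOHA rescue. Do not cap recovery at the medium control, since blocking arginase uncovers the stimulant.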